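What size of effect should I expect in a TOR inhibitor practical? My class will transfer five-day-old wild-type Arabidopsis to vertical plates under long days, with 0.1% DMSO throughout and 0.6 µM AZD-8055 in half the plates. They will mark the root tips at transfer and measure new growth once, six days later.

Best answer: Whenever a response is read only at the end, ask whether it lasts that long, since anything that wanes will look too small. After an essential gene is deleted in mouse sperm precursors, for instance, the affected cells die, leaving late samples full of cells that escaped.

Roots can mislead in this way on 10 µM rapamycin. Its inhibition can be gone in a day or two, perhaps because it precipitates, so you have to compare daily growth with solvent controls to catch it acting.

Your compound, however, is AZD-8055, which gives sustained inhibition, so the total represents it fairly. Expect treated roots to add about half as much length as controls at 0.6 µM. Have the class measure once on day six, as planned, and divide mean treated growth by mean growth on DMSO alone.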